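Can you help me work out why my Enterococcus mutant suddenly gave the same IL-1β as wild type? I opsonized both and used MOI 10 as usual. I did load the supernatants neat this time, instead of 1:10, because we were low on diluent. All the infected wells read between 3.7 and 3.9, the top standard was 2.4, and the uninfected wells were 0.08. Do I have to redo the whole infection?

Probably not, provided you still have the supernatants. Your ELISA is almost certainly saturated: readings of 3.7 to 3.9 are far above your top standard and near the ceiling of most readers, so even a severalfold difference would disappear. The low uninfected wells argue against a general background problem.

- Rerun the saved supernatants at your usual 1:10, plus 1:30 and 1:100, in duplicate with fresh standards. Thaw them on ice, mix and spin briefly first.
- If diluent is still short, 25 µl of sample plus 225 µl of diluent covers duplicate 100 µl wells at 1:10. PBS with 1% BSA or culture medium works for many kits, but check the instructions and make the standards in the same liquid.
- Use only readings within the curve. Two dilutions should agree within about 20% after correction.

Don't extrapolate from this plate or dilute the developed wells, because the antibody binding or substrate may also have reached its limit.

You only need a new infection if no supernatant remains, or if the strains still match when read in range. In that case, restreak both from stock, confirm the mutant by PCR and plate the opsonized inocula to check the actual MOI. Freeze a spare aliquot of each supernatant at −80 °C so you can always repeat the ELISA alone.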